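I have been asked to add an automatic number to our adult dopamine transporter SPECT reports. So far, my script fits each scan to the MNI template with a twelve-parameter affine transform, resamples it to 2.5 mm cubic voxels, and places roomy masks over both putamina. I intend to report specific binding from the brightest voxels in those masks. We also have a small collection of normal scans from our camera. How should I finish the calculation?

The usual choice is to average the brightest 10 mL in everyone, but that makes the answer depend on head size. An affine fit enlarges the striatum by the same factor as the head, although striatal volume naturally follows only intracranial volume^0.4. Small-headed patients therefore arrive in template space with extra striatum, and 10 mL skims off just its peak, flattering their binding.

Have your script take the absolute determinant, DET, of the transform's upper-left 3 × 3 block. It must describe native millimeters going to template millimeters, free of voxel scaling. Expect roughly 0.9 to 2.0, with the smallest heads highest.

Registered striatal volume follows DET^0.6, so your sample should too. On your grid, 10 mL is 640 voxels, giving **N = round(640 × DET^0.6)** per side. Leave ample room for this in the masks. Report (mean of the N brightest voxels / reference uptake) − 1, and judge the weaker side.

Build your normal limits with the same calculation. Plotting those normal values against DET should show a flatter trend than a constant 640 voxels gives.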